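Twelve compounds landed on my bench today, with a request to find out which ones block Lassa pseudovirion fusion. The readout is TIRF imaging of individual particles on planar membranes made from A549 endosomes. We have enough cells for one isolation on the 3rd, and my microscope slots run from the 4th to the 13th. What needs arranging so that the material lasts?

I need refrigerator space and a tube labeled "4 °C, do not freeze." Aliquoting at −80 °C is tempting, but thawed endosomes can give malformed membranes on which particles dock as usual and never fuse, which would look just like inhibition. At 4 °C they stay usable for up to two weeks, losing only about a quarter of their fusion permissiveness, and my slots fit inside that. Each day I will spread new membranes, check that they are smooth and support fusion with vehicle, and judge the compounds against that day's control.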